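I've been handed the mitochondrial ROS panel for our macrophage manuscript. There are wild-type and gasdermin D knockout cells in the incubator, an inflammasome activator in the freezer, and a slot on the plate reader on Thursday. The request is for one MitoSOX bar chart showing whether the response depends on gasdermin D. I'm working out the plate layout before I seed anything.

Ordinarily I'd just compare stimulated wells, but wild-type cells will rupture and stop contributing, making their ROS look too low. I need them held together with their pores still active, which is what glycine does. I'll duplicate the layout, unstimulated controls included, with and without 5 mM glycine, starting an hour before stimulation and continuing through dye, washes and reading. Before staining, I'll check that glycine brings wild-type lactate dehydrogenase release down to roughly knockout levels. Only then can I tell whether lysis was hiding a higher wild-type signal.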